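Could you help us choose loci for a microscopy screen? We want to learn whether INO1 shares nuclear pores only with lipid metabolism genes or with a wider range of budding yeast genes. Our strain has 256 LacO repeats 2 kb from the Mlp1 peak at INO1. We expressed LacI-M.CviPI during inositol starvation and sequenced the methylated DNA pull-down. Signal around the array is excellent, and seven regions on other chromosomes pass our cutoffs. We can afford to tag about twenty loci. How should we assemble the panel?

Most people would tag those seven and fill the panel with undetected genes as negative controls. However, some of those negatives could be real partners. Your array is so near the pore attachment that it probably samples little space. That position can shrink the distant contact list several-fold to more than tenfold while leaving local signal intact. It also favors the closest partners, which could make INO1 look more selective than it is.

I would proceed as follows.

1. Build a second strain before tagging anything. Put the array 7–9 kb from the INO1 peak, making sure that no other Mlp1 peak lies closer on either side. Avoid going much farther, where partners increasingly fall away from pore sites.
2. Keep the 256 repeats, and grow both strains in replicate alongside an enzyme-expressing control with no array. Induce weakly for about two hours, at the dose giving the best local methylation over that control.
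3. Sequence the pull-downs and tally reads by nucleosome-depleted region. Accept log2 fold changes above 0.7 with adjusted P below 0.05, keeping sites over 30 kb away or on other chromosomes.
4. Check that Mlp1 binding is more common among these partners than among all nucleosome-depleted regions. Repeat in a strain lacking MLP1 and MLP2, where pore-dependent contacts should disappear while local ones persist.
5. Judge functional breadth from the new list. Fill your panel with strong partners shared by both arrays, partners seen only from the offset array, and a few comparison loci detected by neither.
6. Verify key pairs by targeted 3C. Do not discard a pair because Hi-C misses it, as that is usual for these contacts.

Record the anchor distance with each list. The 7–9 kb range rests on limited evidence, and the insertion's surroundings could matter too. If the new list is also short, try another offset site before committing to the screen.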